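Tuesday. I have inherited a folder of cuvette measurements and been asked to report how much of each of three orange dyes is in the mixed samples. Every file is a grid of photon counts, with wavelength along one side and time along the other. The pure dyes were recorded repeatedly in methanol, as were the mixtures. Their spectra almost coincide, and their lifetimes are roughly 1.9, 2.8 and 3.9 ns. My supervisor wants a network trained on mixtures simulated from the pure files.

Most people would divide each grid by its largest count, train, and trust the held-out score. But that leaves the spectral outline intact, and the network could settle on tiny color differences that my cuvettes won't faithfully repeat. I could be wrong by tens of points while the simulations looked nearly perfect. I doubt a fancier architecture would remove that temptation.

I want it reading decay shapes, so I'll divide each wavelength's trace by that trace's own peak. Faint traces would become amplified noise, so they go first. One cutoff, placed where lifetimes stop agreeing between repeats, will serve for all files.

Order matters. I'll subtract background, crop from the peaks, put the pure files on an equal concentration and exposure basis, and sum them over all proportions. Only then will I mask, rescale and flatten, exactly as for the measured mixtures.

I can't assume this works here, given how little it has been tested. I'll make up known mixtures, run both versions, and see whether either loses a dye I put in.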